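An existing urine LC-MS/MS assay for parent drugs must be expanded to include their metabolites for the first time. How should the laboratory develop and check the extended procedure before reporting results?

Treat the metabolites as new analytes needing full validation, because they are usually more polar and may be lost in the existing preparation. Choose the main urinary metabolites, obtain standards and labelled analogues, and either hydrolyse conjugates or measure them directly if they cleave poorly.

Optimise two transitions each, and separate isomers and glucuronides, which can fragment in the source. Compare spikes before and after extraction with solvent standards to distinguish losses from suppression. If using cartridges, compare sorbents for each metabolite before setting validation spike levels. With an acidic wash and ethyl acetate elution, one general-purpose polymer can lose phenolic acids and another polar neutrals. If recovery is poor, try another eluent, mixed-mode extraction, or simple dilution where sensitivity allows.

Validate calibration, quantitation limits, selectivity, carryover, stability, dilution, hydrolysis efficiency and matrix effects in six to ten urines. Assess bias and precision over five runs, typically within 15% (20% at the lower limit). Before reporting, reconfirm parent drug performance and compare authentic positives with an established laboratory.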